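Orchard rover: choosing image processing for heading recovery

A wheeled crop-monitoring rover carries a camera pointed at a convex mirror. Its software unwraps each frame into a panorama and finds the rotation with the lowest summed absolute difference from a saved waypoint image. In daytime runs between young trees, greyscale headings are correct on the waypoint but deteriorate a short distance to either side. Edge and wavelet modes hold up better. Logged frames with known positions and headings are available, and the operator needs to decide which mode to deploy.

Likely cause: Bright sky beside dark foliage produces the largest pixel differences. The matcher therefore tends to align nearby tree silhouettes, which shift most when the rover strays. Edge and wavelet-detail modes reduce uniform sky to zero, so they may be winning through sky removal alone.

Main fix: Repair the greyscale baseline before choosing. At about 1°/px, this can move pixels from roughly worst to level with edges and ahead of wavelets.

1. Convert the logged frames to greyscale and pick a sky threshold from their histogram. Overlay the mask to confirm that it selects sky and leaves sunlit soil alone.
2. Write zero into the sky pixels of both waypoint and current frames, retaining all other values. Zero is not an optimised choice, so check that sky-to-terrain contrast actually decreases.
3. Run adjusted pixels, raw greyscale, edges and wavelets at 0.5, 1, 2 and 4°/px. Begin with first-level vertical Haar detail magnitudes, and try horizontal details at coarse settings.
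4. Count heading errors above 22.5° as failures. Report the sideways displacement at which 10% of locations fail, and see whether other error cutoffs preserve the order.
5. Repeat with 5° and 10° of pitch and roll, and with part of the view obstructed.

Reading the outcome: If a mode beats raw greyscale but not adjusted pixels, sky handling is enough to deliver its gain. Expect a wavelet lead mainly at 0.5°/px, where fine detail emphasises distant, stable vegetation. Downsampling blurs that detail away. Sum coefficient magnitudes down each column to see which trees carry the weight.

Before deployment: Wavelets may cope best with strong pitch. Adjusted pixels may tolerate roll but suffer from obstruction, while Canny edges may tolerate obstruction yet lose most of their range under slight pitch at coarse resolution. These expectations rest on limited, mostly simulated evidence, so remeasure among your own trees, under dark skies and along complete routes.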